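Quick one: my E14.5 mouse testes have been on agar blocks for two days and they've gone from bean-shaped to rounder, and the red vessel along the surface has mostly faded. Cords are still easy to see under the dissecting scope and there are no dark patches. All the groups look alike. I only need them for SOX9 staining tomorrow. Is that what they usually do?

Yes, that's what they usually do. Fetal testes round up on agar once they're free of the surrounding tissue, and the surface vessel fades because there's no circulation to keep it filled with blood. Clear cords, no dark patches and a similar appearance across groups all suggest healthy explants, so go ahead with SOX9 staining tomorrow.

When you collect them, float them off with a drop of PBS and transfer them with a cut pipette tip, so you don't crush the cords with forceps.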